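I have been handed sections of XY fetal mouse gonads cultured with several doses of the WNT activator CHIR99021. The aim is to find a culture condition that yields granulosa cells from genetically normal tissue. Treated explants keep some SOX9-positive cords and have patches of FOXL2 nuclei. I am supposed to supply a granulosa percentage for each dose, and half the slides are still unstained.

What else could be making FOXL2 here? When Znrf3 loss raises WNT, supporting-like cells expand and become feminised. If the drug does likewise, my best dose might just be the best at producing those cells. Cropping out the rete and interstitium would not protect me, as they seem to reach the mutant's poles. I don't know whether explants behave this way, so I need to look.

I'll stain the remaining slides for PAX8, FOXL2, SOX9 and NR5A1, scoring both poles, the centre and the mesonephric edge separately. The cutoff matters most. The likeliest impostors have plenty of Foxl2 and little Pax8, so anything above negative-control background counts, however dim beside mesonephric tubules.

For each dose I'll give FOXL2 cells lacking both SOX9 and PAX8 as a percentage of gonadal somatic cells, labelled "candidates". Beside that go the percentage ignoring PAX8 and the FOXL2/PAX8 tally.

This scheme is untested, and no known marker settles identity. Before we adopt a dose, I'll request single-cell RNA sequencing of individual explants, clustered with matched XX and XY controls, to distinguish granulosa cells from supporting-like cells and precursors.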